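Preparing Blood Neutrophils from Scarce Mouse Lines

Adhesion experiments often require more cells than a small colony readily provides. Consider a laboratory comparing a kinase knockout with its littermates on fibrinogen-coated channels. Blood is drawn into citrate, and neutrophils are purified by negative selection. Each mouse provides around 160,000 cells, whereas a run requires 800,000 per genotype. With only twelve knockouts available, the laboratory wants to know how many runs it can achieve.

Such counts reflect both how many neutrophils circulate and what fraction survives selection. In mice, that fraction is often reduced by bound platelets, probably because the aggregates are removed with the labelled cells. Low-speed centrifugation cannot correct this, as it separates only unbound platelets.

The remedy is to deplete platelets before blood is drawn. With ethical approval, donors receive about 2 µg/g of depleting anti-GPIbα intravenously, several hours to a day before terminal bleeding. They must be handled gently, and CD41-based counts should show a platelet reduction greater than 90%.

Yield may rise roughly two- to threefold, and no downstream interference has been reported. Because the evidence is slight, first compare depleted and isotype-treated littermates for recovery (purified divided by starting neutrophils), viability, CD62L, CD11b and adhesion. If recovery improves without activation, treat both genotypes alike. Donors per run equal cells required divided by the product of measured yield per mL and bleed volume.

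Depletion is unsuitable when aggregates are rare, when native complexes are under study, or when donors must also provide platelets.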